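When you design a primer for an in vitro RNA polymerase assay, you might expect an extra matching base to do no harm, and a primer that extends in a partial NTP mix to extend further in the full mix. Tilapia Lake Virus (TiLV) polymerase breaks both expectations.

On a template ending in 3′-GGU, an uncapped primer with two matches (…CC-3′) gives product with ATP and UTP alone and with all four NTPs. Add a third matching base (…CCA-3′), and the band is fainter with ATP and UTP and undetectable with all four. On a point-mutant template, the three-match primer also fails with ATP, UTP and CTP, while the two-match primer works. The evidence is repeated but unquantified gel bands.

Structures show the template's first two bases at the −1 and +1 positions of the active site, with the third held in a separate pocket. CTP binds at +1, opposite the second base. The likely but unconfirmed reason for the failure is that the three-match primer seats poorly on this rigidly held end and CTP outcompetes it.

Whatever the cause, use a two-match primer for TiLV polymerase, ending opposite the template base at +1. It gives product in all three mixes, though expect some read-through bands and, with all four NTPs, two long products of unconfirmed identity. Capped 11- to 13-mers ending in …CC-3′ also work and give stronger bands than the uncapped 9-mer.

The three-match failure is known for one uncapped primer pair with recombinant TiLV polymerase on segment 9 viral RNA promoter templates. Whether it extends to capped primers, other templates, other polymerases or cells isn't established. The usual expectation still holds for influenza polymerase, whose template sits one position further into the active site and which uses capped primers ending in …AG-3′ or …AGC-3′ equally well.

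For a new polymerase, check before committing to a primer. Choose a partial mix that lacks the nucleotide pairing at +1 but lets both primers extend and take up label. On one gel, run two- and three-match primers in that mix, in that mix with increasing amounts of the missing nucleotide, and in the full mix. Compare total extended product, because a stalled band can disappear simply by growing longer. If both primers keep giving product, use either. If only the three-match primer loses its product, shorten the overlap to two.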